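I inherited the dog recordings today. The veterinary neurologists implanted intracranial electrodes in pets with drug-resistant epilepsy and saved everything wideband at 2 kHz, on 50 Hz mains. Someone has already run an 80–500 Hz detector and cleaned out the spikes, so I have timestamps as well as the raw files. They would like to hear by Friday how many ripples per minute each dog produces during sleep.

Could I just count timestamps? No, because a strong, short 68 Hz burst spills into the passband, and spike cleaning won't remove a real oscillation. Filtered spectra would only disguise it.

So I'll run a Stockwell transform on a raw second around each timestamp, read it at the envelope maximum, and look for the peak from 60 Hz up to 500. Anything under 80 gets its own gamma column, and only 80 to under 250 counts as ripple. I could imagine a fifth moving columns, but I don't know that for dogs, so I'll check each animal.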